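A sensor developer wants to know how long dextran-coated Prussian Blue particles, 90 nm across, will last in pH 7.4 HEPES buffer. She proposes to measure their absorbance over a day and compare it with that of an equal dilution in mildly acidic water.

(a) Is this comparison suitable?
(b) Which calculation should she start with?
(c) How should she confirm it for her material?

(a) The customary water comparison risks confusing a pH response with breakdown. In pH 7.4 phosphate, 40 nm albumin-coated cubes undergo a reversible acid-base change that blue-shifts their peak and lowers it about a fifth within seconds.

(b) She should use 100 × A(t) / A(immediately after mixing), both in HEPES at 690 nm and steady pH.

(c) Her formulation may respond differently, so she should scan fresh water and HEPES dilutions immediately and over five minutes. If they match, either reference serves. Otherwise, she keeps the HEPES reference.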